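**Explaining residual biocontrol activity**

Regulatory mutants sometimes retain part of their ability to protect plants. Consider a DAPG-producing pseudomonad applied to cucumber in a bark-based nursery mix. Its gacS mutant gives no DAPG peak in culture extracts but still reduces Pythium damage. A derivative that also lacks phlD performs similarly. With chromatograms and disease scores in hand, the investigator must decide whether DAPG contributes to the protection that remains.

Delete phlA in frame in the gacS background, and compare this strain with the other two in the same nursery mix. The phlD deletion removes only the cell's own source of phloroglucinol. If the mix or its inhabitants provide that intermediate, residual PhlABC activity can still turn it into DAPG. Removing phlA blocks conversion whatever the source.

Next, plate all three strains with and without phloroglucinol at 50 µg/mL, checking that this dose is not inhibitory. Include solvent and phloroglucinol-only controls, and record both inhibition and DAPG content.

External supply is indicated when only the phlA strain loses protection and only that strain fails to respond to feeding. Losses from both deletions favor internal synthesis. When neither matters, DAPG is probably unnecessary under these conditions.

Support the assignment with complementation, root colonization counts and analysis of the mix for both compounds. These checks matter because production by this route in soil rests on limited, indirect evidence. Without the downstream mutant, record the role of DAPG as unresolved.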